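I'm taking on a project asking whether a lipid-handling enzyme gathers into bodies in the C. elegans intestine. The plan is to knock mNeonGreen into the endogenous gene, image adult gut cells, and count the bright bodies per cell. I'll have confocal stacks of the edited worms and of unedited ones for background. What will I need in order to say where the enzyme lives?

Unedited worms won't show me what the tag itself does. In worm neurons, free mNeonGreen forms foci, more weakly at single copy, while monomeric EYFP stays diffuse. That isn't established for gut or knock-ins, so I must check, and I can't assume native expression protects me. I'll image each tag alone across many gut cells, matching promoter, expression and age. Even if those look diffuse, I'll make an mEYFP (A206K) version. Until that fusion or antibody staining of the untagged enzyme shows the bodies, I'll report them as possible artefacts.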